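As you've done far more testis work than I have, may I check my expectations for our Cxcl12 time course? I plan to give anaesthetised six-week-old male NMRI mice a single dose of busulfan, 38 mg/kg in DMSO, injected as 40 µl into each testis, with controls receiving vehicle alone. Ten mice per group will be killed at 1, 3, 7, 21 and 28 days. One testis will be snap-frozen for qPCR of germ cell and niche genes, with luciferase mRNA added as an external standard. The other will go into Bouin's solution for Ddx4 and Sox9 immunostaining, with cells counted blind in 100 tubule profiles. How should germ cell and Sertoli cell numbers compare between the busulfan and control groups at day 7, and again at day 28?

I'll start with busulfan itself. It kills spermatogonia while later stages keep maturing, so systemic dosing would give little Ddx4 loss at day 7, severe depletion by day 28 and preserved Sertoli numbers.

But what else does this injection do? A testis at this age holds roughly 100 µl, so 40 µl adds around 40% inside a tight capsule, risking tubule rupture, leakage and ischaemia. Then there is the solvent. A roughly 30 g mouse needs about 14 mg/ml busulfan across both injections, requiring concentrated DMSO. Even evenly dispersed, neat DMSO would reach roughly 30%, and far more near the needle. That damages membranes and kills Sertoli cells as well as germ cells.

At day 7, I therefore expect patchy necrosis and loss of both cell types in both groups, probably obscuring busulfan's extra spermatogonial loss. By day 28, busulfan testes should have clearly fewer germ cells in surviving tubules, but controls will remain damaged. Sox9 counts may match because both groups lost Sertoli cells, and Cxcl12 will partly report injury.

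I'd give the 38 mg/kg intraperitoneally in diluted DMSO. If local delivery is essential, I'd first pilot a much lower dose, volume and DMSO concentration against uninjected testes.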